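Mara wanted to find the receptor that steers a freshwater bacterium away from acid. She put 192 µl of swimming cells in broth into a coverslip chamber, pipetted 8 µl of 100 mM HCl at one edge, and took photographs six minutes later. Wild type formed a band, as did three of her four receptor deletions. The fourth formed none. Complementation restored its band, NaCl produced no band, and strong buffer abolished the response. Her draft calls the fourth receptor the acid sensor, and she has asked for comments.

That claim could name the wrong receptor, because the bandless mutant may flee acid as well as wild type. Mara's addition gives 4 mM HCl after mixing, which may lower the whole chamber by a pH unit or two. Her photographs therefore confound steering with behavior in acidified broth. All three controls would pass either way, since none separates the gradient from background pH.

I recommend the following work, of which steps 2 and 5 matter most.

1. Titrate fresh and spent broth. Read the pH at the mixed dose, calculated as stock concentration × added volume / total volume.
2. Make a sustained gradient that leaves bulk pH unchanged. Deliver 25–100 mM HCl from a microinjection needle at about 0.4 picoliters per minute into 270 µl, adjusting pressure so that flow does not push cells.
3. Film at 30 frames per second, from five seconds before insertion until 10–30 seconds afterward. Wild type should clear in roughly ten seconds, while a motile, nonchemotactic control stays evenly spread.
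4. Subtract background, project 0.2-second blocks, and count elongated tracks. Plot 100 × count / mean count before insertion. With at least three movies per strain, test the strain-by-time interaction by repeated-measures ANOVA.
5. Test single and combined deletions. Normal escape can conceal redundant sensors, and faster escape suggests a modulator.
6. Add to the needle an attractant that the medium lacks. Acid-sensing cells should gather outside a clear zone, whereas specifically acid-blind cells should reach the tip.
7. Dilute the acid to compare thresholds for a 60 µm clearance radius, remembering that cells encounter less than the needle holds. Confirm with other acids and concentrated buffers above and below the broth's pH, since attraction to base may need different receptors.

For now, Mara should write that the receptor is required for band formation after bulk acid addition, with its role in gradient sensing unresolved. It might matter during prolonged exposure. Even lost escape on film would not prove direct proton detection.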